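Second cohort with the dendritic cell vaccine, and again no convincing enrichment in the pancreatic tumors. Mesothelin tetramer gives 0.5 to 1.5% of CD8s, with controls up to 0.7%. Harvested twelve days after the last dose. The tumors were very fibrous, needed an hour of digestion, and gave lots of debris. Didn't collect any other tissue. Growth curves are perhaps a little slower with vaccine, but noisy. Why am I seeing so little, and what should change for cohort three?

My best bet is a weak response sampled after its peak, with tetramer background hiding what remains. Mesothelin is a self antigen, and responses to DC vaccines often peak around a week after dosing. The tetramer may also miss self-reactive cells in tumors, where TCR levels or affinity can be too low for stable binding. Poor entry into fibrous tumors and digestion damage are also plausible, but tumor samples alone can't separate these, and noisy growth curves don't settle it.

For cohort three, bleed before vaccination and seven days after each dose. Harvest five to seven days after the last, taking spleen and vaccine-draining nodes too. Run a peptide IFN-γ ELISpot on spleen as an independent check, and give a few mice SIINFEKL-pulsed DCs as a positive control.

Mince finely, digest for 30 to 40 minutes with collagenase IV and DNase I, and enrich with CD45 beads. Split each tumor and spleen between tetramer and intracellular IFN-γ staining (five hours with 1 µg/mL peptide, brefeldin A after the first hour, and a no-peptide control), since abundant peptide can trigger cells that stain poorly. Pretreat only the tetramer aliquot with 50 nM dasatinib, and use a viability dye, a dump channel and the tetramer in two colors. Report cells per gram using counting beads. Digesting half a spleen alongside will show whether the enzymes cost you CD8 or tetramer staining.

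If only the positive control responds, add CD4 help or boost with peptide, poly(I:C) and anti-CD40. If that fails too, check DC maturation and viability. If IFN-γ exceeds tetramer only in tumors, suspect undercounting. If spleen responds but tumor doesn't by either assay, suspect exclusion or low antigen, so save a tumor slice for CD8 and mesothelin staining.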